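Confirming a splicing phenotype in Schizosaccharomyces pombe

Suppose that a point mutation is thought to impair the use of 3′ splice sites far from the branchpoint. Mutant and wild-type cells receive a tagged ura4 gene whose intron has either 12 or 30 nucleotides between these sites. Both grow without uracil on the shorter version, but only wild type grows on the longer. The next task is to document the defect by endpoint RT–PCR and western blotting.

The best construct for plates is often too weak for bands. A trace of Ura4 sustains growth, so the 30-nucleotide reporter may give mostly unspliced RNA and almost no full-length protein even in wild type.

Add spacings such as 16 and 21 nucleotides, without creating an earlier acceptor, and examine all four in both strains by every assay, including growth on 5-fluoroorotic acid. Retain the weak reporter for plates. For bands, select the spacing at which wild-type product is easily seen and mutant product is plainly lower, even if both strains grow. Measured output decides the matter: a long intron that gives clear wild-type bands needs no replacement. Present the series together.

Support the gels with quantitative RT–PCR, using a junction primer verified against plasmids with and without the intron. At near-ideal efficiency, spliced RNA relative to another transcript from that plasmid is 2^(Ct reference − Ct spliced).

Always run the 12-nucleotide control. Two empty lanes beside a working control call for a stronger reporter and do not establish equal splicing.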